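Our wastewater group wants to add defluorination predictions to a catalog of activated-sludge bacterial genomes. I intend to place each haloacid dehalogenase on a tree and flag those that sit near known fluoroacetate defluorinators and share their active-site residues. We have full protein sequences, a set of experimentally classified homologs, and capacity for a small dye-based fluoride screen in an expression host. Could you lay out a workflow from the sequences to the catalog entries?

Both of your criteria can mislabel genes. Defluorinators are mixed with nondefluorinators on the tree, and in at least one homolog pair a matching active site is not enough, with the C-terminus also contributing. Adding pocket sizes from substrate-free simulations would not separate the groups either. Let performance on unfamiliar sequences choose your annotation rule.

Begin by aligning the classified homologs from end to end. Divide them into similarity clusters, with any engineered variants following their parent, and set some clusters aside intact. Build a random forest of 1,000 trees from the others, using stratified 80/20 splits and tuning through three rounds of 10-fold cross-validation. Now make the decisive comparison: on the clusters set aside, does the forest put true defluorinators higher than a ranking based on the nearest training homolog?

Follow that with about a dozen diverse sludge proteins from both ends of the score range, plus positive and negative controls. Rinse expressing cells twice in 2 mL of 20 mM HEPES at pH 8, as more than 100 µM phosphate interferes. Take them up in 1 mL and hold them at 37 °C for 24 hours with 1 mM fluoroacetate.

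Prepare fresh reagent with 250 µM zirconium, 400 µM xylenol orange and 7.8 M HCl, and add 40 µL to 200 µL of supernatant. Measure within 15 minutes, using standards made in negative-control supernatant. Fluoride exceeds 100 µM when A480/A540 is above 1.8 and is under 10 µM when it is below 1.2. Alongside, follow chloride release from 30 mM chloroacetate to tell inactive proteins from enzymes that only dechlorinate. Verify positives using purified enzyme and ion chromatography.

Where the forest comes out ahead and its favorites are enriched for hits, enter genes as "predicted fluoroacetate defluorinase", starting from an adjustable cutoff near 0.8. Where only the homolog baseline succeeds, base the predictions on it. Where neither succeeds, leave substrate specificity blank and assay a wider variety of sequences.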